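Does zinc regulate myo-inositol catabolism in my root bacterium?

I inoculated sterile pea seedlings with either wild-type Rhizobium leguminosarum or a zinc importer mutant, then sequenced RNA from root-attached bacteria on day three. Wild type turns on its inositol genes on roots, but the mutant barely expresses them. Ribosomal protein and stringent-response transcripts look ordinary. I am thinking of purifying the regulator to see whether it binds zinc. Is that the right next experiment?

Best answer: Hold off on the purification until you know that your mutant can induce an unrelated gene on day three. If it has gone quiescent, it will miss whichever genes roots normally switch on. Your ordinary-looking transcripts don't settle this, because sequencing gives each RNA's share of the pool, and those shares can look normal when little is being made.

1. Put an inducible fluorescent reporter, such as an IPTG-controlled one, into both strains, and check that both respond in culture. Constitutive GFP won't do, since old protein keeps glowing.

2. Pulse one set of seedlings shortly after attachment and another on day three, each with vehicle controls. Use the shortest pulse that clearly separates wild type from vehicle. The early set shows that delivery and the reporter both work for the mutant on roots.

3. Count every bacterium using a separate label, and set the positive threshold from the vehicle controls. Calculate positive cells divided by total cells for each biological replicate. Compare with wild type at the same time, since even there only a minority may respond.

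4. Plate parallel samples for viable counts, because dead cells are dark too.

If living mutant cells respond early but not on day three, that indicates quiescence. If they still respond, investigate specific regulation or a difference in their surroundings. If wild type stays dark, the assay tells you nothing.

Then cross-check in two ways. If the regulon has a repressor, delete it in both backgrounds and measure a target transcript in culture and on roots. A double mutant that is derepressed in culture but low on roots clears that repressor. Next, supply zinc and, separately, complement the importer. Restored growth and expression implicate zinc shortage without proving zinc regulation.

The evidence for this trap comes from one species in cultured macrophages, so it may not apply to roots. Until you have tested it, report only reduced expression of the inositol genes.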